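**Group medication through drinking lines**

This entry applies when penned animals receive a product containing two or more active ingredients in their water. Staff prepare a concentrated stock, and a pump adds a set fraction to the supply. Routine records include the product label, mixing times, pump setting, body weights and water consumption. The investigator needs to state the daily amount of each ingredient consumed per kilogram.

1. **Assay every ingredient where the animals drink.** Labelled ratios can change in transit. Trimethoprim can reach roughly 5% of target while sulfadimethoxine is close to 100%, even from fresh, visibly uniform stock with organic diluent.

2. **Sample the stock and several troughs before renewals and about 1, 4, 8 and 12 hours afterwards.** Lines fill slowly, so a single sample can mislead.

3. **Divide each concentration by its target.** The stock target is the trough target divided by the pump fraction. Persistently low recovery of one ingredient indicates selective loss, and comparing locations helps trace it.

4. **If recovery is poor, weaken the stock and raise the pump fraction, or change formulation.** Repeat the assays, because neither remedy is assured.

5. **Sum concentration (mg/L) times intake (L/kg) over each day, ingredient by ingredient.** Both quantities vary with time.

6. **Mark unassayed ingredients "not determined".** Footnote the nominal dose and warn that delivery may have been much lower. Losses are too sparsely documented for correction factors. Reserve the labelled ratio for direct dosing or systems where assays confirm it.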